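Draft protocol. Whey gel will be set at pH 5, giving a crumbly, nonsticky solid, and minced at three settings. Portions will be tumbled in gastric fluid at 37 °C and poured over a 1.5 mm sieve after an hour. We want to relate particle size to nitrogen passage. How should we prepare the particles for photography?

Comments. A photograph must here represent what a barrier encounters. That can fail when pieces adhere in use but are separated for measurement. Sticky pH 3 whey mince, for example, probably stays on sieves as clumps, so dispersed images overpredict its passage and it needs photographing undisturbed.

That requires adhesion, however, and your gel crumbles without sticking. Its fragments meet the mesh individually, so ordinary dispersed imaging is appropriate.

1. Take a separate imaging tube at one hour.
2. Dilute its contents and spread the fragments in a dish.
3. Photograph them beside a scale.
4. Calculate each diameter as 2√(area/π), and compare the share of area in fragments above 1.5 mm with nitrogen retention.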